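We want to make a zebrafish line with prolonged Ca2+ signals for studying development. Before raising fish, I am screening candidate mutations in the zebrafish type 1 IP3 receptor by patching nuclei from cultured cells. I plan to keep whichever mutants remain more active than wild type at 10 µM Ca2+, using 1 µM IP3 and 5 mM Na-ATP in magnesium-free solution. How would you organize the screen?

Lower the ATP first, or you may discard your best candidates. Saturating free ATP can make poorly inhibited mutants close normally, and extra IP3 won't expose them. Human IP3R1 has an ATP EC50 near 150 µM, making 100 µM a sensible starting point. The evidence comes from that receptor alone, so titrate ATP on your wild type and screen near its EC50. Add 30, 100 and 300 µM buffered, measured free Ca2+, since inhibition will shift upward in concentration. Rank candidates where wild-type activity falls, retaining 5 mM ATP as a second condition.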